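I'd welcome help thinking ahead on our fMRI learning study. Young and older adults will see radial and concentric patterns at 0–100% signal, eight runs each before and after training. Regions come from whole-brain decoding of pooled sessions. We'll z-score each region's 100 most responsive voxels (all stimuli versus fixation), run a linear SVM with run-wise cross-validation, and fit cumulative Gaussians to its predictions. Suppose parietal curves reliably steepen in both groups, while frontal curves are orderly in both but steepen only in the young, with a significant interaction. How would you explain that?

A steeper curve means that the classifier's choices change more sharply with stimulus signal, so the region's patterns separate radial from concentric forms at lower signal levels. The question is whether any processing step could produce that change selectively in young frontal cortex.

Defining regions from pooled decoding favours informative voxels and can inflate absolute accuracy. However, both sessions contribute eight runs, so selection has no built-in preference for the later one. Choosing the 100 most responsive voxels against fixation is blind to category. To create the interaction, selection would have to capture the learning-sensitive frontal voxels in the young while missing them in the old, and orderly curves in both groups suggest that relevant tissue was sampled in each.

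Z-scoring removes differences in baseline and scale, but does not equalise signal relative to noise, so weaker vascular responses in older adults could still flatten their curves. A stable loss of sensitivity would affect both sessions, though, and would shrink a learning gain along with the starting slope. Hiding the gain entirely would require frontal decoding to be near its floor, which the orderly curves argue against. Parietal steepening also shows that learning is detectable in these same older participants. Comparing proportional slope changes would cover any modest remaining difference in scale.

The likeliest explanation is therefore that the cortical pattern of learning changes with age. Training sharpens category information in parietal cortex at both ages, whereas frontal sharpening is greater in the young and undetected in older adults. Older frontal cortex still carries category information, but gains little from this training. That fits learning in older adults being supported more by parietal evidence accumulation or attention, with less refinement of frontal decision processes, although the data do not show that parietal cortex is compensating.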